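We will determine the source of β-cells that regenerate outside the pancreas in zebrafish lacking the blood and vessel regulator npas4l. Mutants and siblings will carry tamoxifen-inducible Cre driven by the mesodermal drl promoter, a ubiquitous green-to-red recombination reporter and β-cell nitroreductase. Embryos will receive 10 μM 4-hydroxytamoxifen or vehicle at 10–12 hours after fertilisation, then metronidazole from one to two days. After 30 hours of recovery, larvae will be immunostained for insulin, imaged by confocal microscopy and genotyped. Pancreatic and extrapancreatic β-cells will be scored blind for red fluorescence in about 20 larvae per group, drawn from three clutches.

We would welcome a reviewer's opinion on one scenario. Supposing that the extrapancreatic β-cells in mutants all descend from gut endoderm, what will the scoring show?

I first ask what this tracer relies on. Its specificity was established in normal embryos, and it assumes that Cre is confined to mesoderm while the drug is present. Would a mutant preserve that? To turn gut-derived cells red, loss of npas4l would have to activate drl in endoderm around the time of the pulse. But npas4l acts within mesoderm to specify blood and vessel progenitors, after the germ layers have separated. Its loss could change the fate of drl-positive cells, yet I see little reason for it to activate drl in the gut. Later activation during ablation or regeneration would matter little once the drug had cleared.

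Timing is the other assumption. Early in gastrulation, drl reporters are active in a territory that includes endoderm precursors, and Cre protein can linger. By 10–12 hours, activity is becoming restricted to lateral plate mesoderm, so I would allow for some endodermal labelling, but much less than an earlier pulse would give. To mimic a mesodermal origin, it would have to approach the labelling of mesoderm itself. The design would expose this, and any broad misexpression in mutants, because pancreatic β-cells in the same larvae are endodermal and would turn red too. Vehicle controls cover drug-independent recombination.

If the extrapancreatic β-cells all come from gut endoderm, I therefore expect them to be insulin-positive and overwhelmingly red-negative, retaining the green reporter. Any red fraction should be low and similar to that of pancreatic β-cells in mutants and siblings. Vehicle-treated larvae should show almost no red, and siblings should have few or no extrapancreatic β-cells. Provided that lateral plate derivatives are well labelled in the same mutant larvae, this would argue against a drl-positive mesodermal source, although an unlabelled cell would not by itself prove a gut origin.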